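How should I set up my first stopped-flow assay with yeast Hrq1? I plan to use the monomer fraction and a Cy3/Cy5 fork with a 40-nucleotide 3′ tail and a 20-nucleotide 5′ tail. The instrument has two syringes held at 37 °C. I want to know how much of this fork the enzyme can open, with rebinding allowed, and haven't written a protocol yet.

Best answer. With three reactants and two syringes, something has to share, so you will be choosing a pretreatment whether you mean to or not. What an enzyme is stored with just before a reaction can influence how it performs, and a smooth trace gives no warning of that.

Most helicase protocols pair enzyme with DNA. For Hrq1, that can cost about half the unwinding you would see by pairing it with ATP, even with pure monomer. The cause remains unresolved. Copy the custom alone, and you could end up blaming reannealing or poor processivity for a plateau that is easily raised.

Build both mixing orders into your first session. In one, incubate Hrq1 with fork and shoot against ATP. In the other, incubate it with ATP and magnesium and shoot against fork. Allow five minutes for each, and aim for identical final concentrations: 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Compare total amplitudes as well as rates. I'd expect ATP first to win, though the margin on your fork needs measuring. Check that any gain vanishes with an ATPase-dead mutant, and quote each yield with the order that produced it.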